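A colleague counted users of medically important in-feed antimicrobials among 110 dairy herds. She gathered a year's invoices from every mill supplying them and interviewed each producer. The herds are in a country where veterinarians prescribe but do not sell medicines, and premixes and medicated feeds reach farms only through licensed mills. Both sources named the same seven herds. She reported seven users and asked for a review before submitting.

Her count is sound. Invoices and interviews can jointly miss herds where veterinarians sell premixes straight to farms, since those sales skip the mill and producers may forget to mention them. Here veterinarians sell no medicines, and mills are the only suppliers. Even a short outbreak treatment would appear on an invoice, and she has invoices from every mill. There are no veterinary sales to look for and no reason to recast the result as a minimum. She should submit seven of 110 as written.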